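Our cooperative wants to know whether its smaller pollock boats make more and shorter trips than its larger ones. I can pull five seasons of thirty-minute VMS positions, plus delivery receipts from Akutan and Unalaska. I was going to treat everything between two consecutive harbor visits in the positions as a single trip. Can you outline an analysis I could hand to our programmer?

First, have the programmer find harbor visits that the positions do not show. For every pair of consecutive records, calculate distance from port, speed and elapsed time, and flag combinations consistent with a call, tuning thresholds separately for each harbor. As many as roughly one pollock trip in eight can lack an in-port record at one end. Each visit you miss makes a boat appear to take fewer, longer trips, which is exactly what you are comparing.

Use harbor zones of 10 nautical miles where boats come only to call, and smaller ones near traffic or grounds. Fill missing end ports from receipts with checked dates. When a receipt implies an impossible speed, use the port nearest the last position before the gap. Reach the dock by linear extrapolation in small zones, or add average gap-free transit times by harbor and direction in large ones.

Fleet-wide, such durations generally match observers', though a direct comparison with your approach is lacking. Those under about 12 hours appear biased, so flag them and compare the size classes with and without them.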